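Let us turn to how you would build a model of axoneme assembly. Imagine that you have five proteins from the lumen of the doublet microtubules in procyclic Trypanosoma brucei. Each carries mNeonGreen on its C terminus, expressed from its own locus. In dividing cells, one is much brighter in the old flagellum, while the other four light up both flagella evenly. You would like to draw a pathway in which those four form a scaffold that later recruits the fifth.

Every arrow in that drawing depends on the four being early, and so far you know only that their fusions can enter a growing axoneme.

Think about what you did to those genes. Trypanosomes control expression mostly after transcription, often through the 3′ untranslated region, and ordinary C-terminal tagging swaps that region for another. You also attached a bulky domain that might disrupt whatever interaction holds a protein back. A latecomer can end up in the right place ahead of schedule. We do not know which mechanism is responsible, or how common the effect is, because the evidence is sparse and qualitative.

Would healthy swimming reassure you? It should not, because most of these luminal proteins can be deleted singly without slowing the cell. Would a thousand more images help? They would describe the same fusion more precisely.

So here is what you do. First, and most importantly, tag each protein at the N terminus in a separate line, leaving its 3′ untranslated region alone. Note which region each construct replaces. Stay with mNeonGreen, since a slowly maturing fluorophore can make an early protein look late.

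Second, find cells with two kinetoplasts and one nucleus. The posterior flagellum is the new one.

Third, subtract background, work out intensity per unit length, and divide new by old in each cell. Disregard cells too faint to measure. Graph the ratio against the new flagellum's length, construct by construct.

Fourth, compare the graphs. A protein that sits near one with both tags remains a scaffold candidate. A protein that favours the old flagellum only with the N-terminal tag may belong among the late arrivals.

Finally, take disagreements to wild-type cells, using an antibody or electron microscopy of the structure. N-terminal tagging usually replaces the 5′ untranslated region and can cause trouble too. Then draw your order of arrival, and test recruitment separately.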